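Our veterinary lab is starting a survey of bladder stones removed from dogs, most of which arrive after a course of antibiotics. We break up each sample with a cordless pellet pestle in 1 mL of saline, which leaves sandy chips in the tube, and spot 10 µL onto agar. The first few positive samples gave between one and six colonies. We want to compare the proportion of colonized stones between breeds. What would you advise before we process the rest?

Switch to one brief bead-beating cycle for every stone. Use metal beads, a reinforced tube and 1 mL of sterile buffer, starting at 15 seconds and about 8,000 rpm, and keep the shortest run that yields a slurry. Your counts sit near the 100 CFU/mL limit, so bacteria left in those chips can make a colonized stone read negative. Short beating appears to liberate more cells than it destroys. The gain is uncertain for canine stones, so check it on randomized, equal-mass portions processed both ways, with blanks alongside.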